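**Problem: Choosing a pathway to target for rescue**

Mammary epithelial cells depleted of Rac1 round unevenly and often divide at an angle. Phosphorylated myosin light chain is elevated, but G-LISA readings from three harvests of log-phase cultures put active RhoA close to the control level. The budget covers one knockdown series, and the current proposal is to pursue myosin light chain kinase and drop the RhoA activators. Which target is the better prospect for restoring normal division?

**Diagnosis:** These readings cannot settle the choice. If a fraction f of cells has a k-fold increase, a mixed lysate reports roughly 1 + f(k − 1). A doubling in one tenth of the cells would read as 1.1-fold, so excess RhoA activity just before mitosis could easily be missed.

**Remedy:** Repeat the assay by cell cycle phase before ordering reagents. For both control and depleted cells, prepare a vehicle culture, a G1/S culture by double block with 2 mM thymidine, and a G2 culture using about 9 µM RO-3306 for 16–20 hours. Confirm similar enrichment by DNA content and good survival. Lyse on ice without a release period, because the lines may enter mitosis at different speeds. Compare equal protein within each condition over three or more independent experiments.

**Decision:** If RhoA activity and myosin phosphorylation rise together in G2, try rescue with Y-27632, including in unsynchronized cells, and then knock down the RhoA activator GEF-H1. If all fractions match and ROCK inhibition fails, the other kinase becomes more attractive. Evidence for the G2 pattern is narrow, so examine every fraction.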